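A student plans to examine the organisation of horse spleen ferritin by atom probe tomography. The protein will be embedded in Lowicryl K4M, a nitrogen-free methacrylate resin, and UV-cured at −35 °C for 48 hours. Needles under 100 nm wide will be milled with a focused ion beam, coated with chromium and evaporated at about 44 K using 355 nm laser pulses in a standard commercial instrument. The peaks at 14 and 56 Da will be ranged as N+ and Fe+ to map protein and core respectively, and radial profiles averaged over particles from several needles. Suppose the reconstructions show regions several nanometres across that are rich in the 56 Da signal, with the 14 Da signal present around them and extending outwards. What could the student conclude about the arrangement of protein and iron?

The reasoning depends on the resin being silent at 14 Da because it contains no nitrogen. An atom probe, however, measures mass-to-charge ratio, and a methacrylate breaks into hydrocarbon and oxygen-containing fragments. CH2+ falls at 14.016 Da, against 14.003 for N+. Separating them needs a resolving power above roughly 1,100, and considerably more when one dominates. A standard instrument is unlikely to manage that on a laser-heated polymer with tailing peaks.

This interference is probably large. Nitrogen makes up only about a tenth of protein atoms, and some leaves as molecular ions at other masses, while CH2+ can come from both the protein and all the surrounding resin. Signal around the cores and extending outwards is therefore expected with or without a protein shell. Averaging particles preserves this bias. Subtracting a resin baseline would not reliably cancel it either, because the oxide core changes the local field, and hence fragmentation and apparent density, exactly where the shell should be.

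The 56 Da peak also admits resin fragments such as C3H4O+ and C4H8+. These would give a fairly diffuse background, though, whereas compact regions several nanometres across fit ferritin cores, which reach about 8 nm. Coincident FeO+ near 72 Da and depleted carbon would support that assignment.

The student could thus identify probable iron-rich cores, but could not conclude that the 14 Da signal maps protein or measures shell thickness. It is likely to be substantially CH2+, especially beyond ferritin's outer radius of about 6 nm. Resin-only needles run under the same conditions should reveal that peak without any protein. Locating the shell would require a marker shown to exceed that background, ideally using nitrogen-15-labelled recombinant ferritin against an unlabelled control, since CH3+ also occupies 15 Da. A real shell should appear as a bounded excess roughly 4–6 nm from the core centre.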